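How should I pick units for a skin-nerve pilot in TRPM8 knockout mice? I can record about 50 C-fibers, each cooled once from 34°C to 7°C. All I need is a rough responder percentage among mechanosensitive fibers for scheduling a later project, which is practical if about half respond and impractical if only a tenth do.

Desensitization is the usual concern, but one ramp per field leaves little scope for it. A more interesting issue is that 50 observations can leave a rare category out altogether. That does damage when the conclusion hangs on the rare category. In these knockouts, a mechanical search can skip strong cold responders, probably because they are sparse, and so understate how vigorous the remaining response is.

You may well skip them too. However, you are counting each fiber as yes or no, so a vigorous one weighs no more than a feeble one. A class absent from 50 units is unlikely to exceed 6%, which cannot bridge the gap between a tenth and a half.

Use the ordinary glass rod search. Accept C-fibers as you meet them, cool every one, and apply a response criterion fixed beforehand. Divide responders by units tested, and schedule from that figure and its confidence interval.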